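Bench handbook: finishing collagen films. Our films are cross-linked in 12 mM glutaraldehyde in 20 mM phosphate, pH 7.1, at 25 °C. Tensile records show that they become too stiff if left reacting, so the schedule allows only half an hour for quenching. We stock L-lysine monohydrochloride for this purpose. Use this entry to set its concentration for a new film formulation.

The word "monohydrochloride" matters here, because every mole of lysine carries a mole of chloride into a dilute buffer. Salt can retard the reaction, so the strongest bath may act more slowly.

1. Prepare replicate film-free mixtures containing 20, 50, 100, 150 and 200 mM lysine. Hold them at pH 7.1, because acidity also affects rate.
2. Make another with 50 mM lysine and 150 mM NaCl. If it lags toward the 200 mM mixture, salt contributes.
3. Read blank-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. Early readings reveal differences that vanish overnight.
4. Calculate X(t) = A(t)/A∞, using the high doses' common final absorbance as A∞. Individual endpoints would flatter doses that react incompletely.
5. Adopt the dose with the highest X at 30 minutes, since that is our deadline. Treat 50 mM as a provisional guess with limited evidence behind it.
6. Wash the films and verify that stiffness stays constant, because color misses some products and quenching may be incomplete.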